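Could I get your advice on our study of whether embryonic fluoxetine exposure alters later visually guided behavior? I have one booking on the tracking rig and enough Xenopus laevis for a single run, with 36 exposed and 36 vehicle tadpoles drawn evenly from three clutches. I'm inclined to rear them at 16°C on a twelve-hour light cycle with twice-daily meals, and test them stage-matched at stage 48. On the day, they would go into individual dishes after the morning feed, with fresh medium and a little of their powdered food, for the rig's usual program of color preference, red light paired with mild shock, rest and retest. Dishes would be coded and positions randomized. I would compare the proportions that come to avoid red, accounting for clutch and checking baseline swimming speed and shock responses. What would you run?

With only one run, the main question is whether something other than visually guided behavior could make your exposed tadpoles avoid red less often. Fluoxetine could slow development, but stage matching deals with the most direct consequence of that. Sluggish swimming or reduced shock sensitivity could resemble poor learning, and you are measuring both. An existing color bias will show in the initial preference test, while balanced clutches, coded dishes and randomized positions cover parentage, scoring and uneven lighting.

Appetite is a less obvious possibility, since serotonin affects feeding and hungry tadpoles may keep searching the dish instead of responding to training. Your morning feed and the food in each dish should limit that through the session. A little powder is unlikely to obscure tracking or appreciably alter the shock, and both groups receive it, so I would keep it. Rearing at 16°C will slow development, but it is a tolerable temperature shared by both groups, and stage 48 is a sensible point for this task.

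Some limits will remain. With 36 animals per group, you can expect to detect a large difference in proportions, roughly thirty to thirty-five percentage points, so a null result would leave a modest effect open. Reduced avoidance could also reflect either poorer color discrimination or poorer learning. Baseline preference will help separate those only if the animals show a clear initial bias, but either would be a change in visually guided behavior, which is what you are asking about.

I would run the study as you have described it. I am fairly confident that it covers the likely sources of a misleading difference, and I see nothing that warrants dividing your animals further or altering the rig's usual program.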